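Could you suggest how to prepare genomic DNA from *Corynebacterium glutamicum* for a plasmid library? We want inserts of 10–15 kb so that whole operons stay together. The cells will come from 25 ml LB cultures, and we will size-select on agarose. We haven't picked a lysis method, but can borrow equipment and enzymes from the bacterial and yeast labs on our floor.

You need to open a tough cell gently, and you'll be tempted to shortlist enzymes by the organism on the label. Labels describe the principal activity, though. Commercial preparations are often mixtures, and a minor component may be useful where the major one has nothing to do.

Shopping only in the bacterial lab would make you miss such a reagent. You might then settle for physical lysis, whose 2–8 kb fragments are smaller than your inserts, or for detergent alone, which fails to release DNA from this organism.

Borrow Zymolyase. Your cells lack its yeast glucan target, but it also contains protease, which may explain why it works with detergents to free DNA of about 20 kb. The evidence is limited to one isolate and the ingredients haven't been tested separately, so keep them all. Suspend each pellet in 2 ml containing 30 units of Zymolyase 100T, 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Allow 30 minutes at 50°C, then 3 hours at 37°C. Extract with phenol–chloroform by inversion, precipitate with isopropanol, and check the size before cloning.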